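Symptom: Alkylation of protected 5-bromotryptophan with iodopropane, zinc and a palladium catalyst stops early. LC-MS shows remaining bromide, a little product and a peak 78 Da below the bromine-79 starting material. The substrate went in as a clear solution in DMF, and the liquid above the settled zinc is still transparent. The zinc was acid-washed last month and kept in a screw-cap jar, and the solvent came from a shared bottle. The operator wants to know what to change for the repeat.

Stalling with bromine loss points to the solvent when a hydrophobic peptide dissolves poorly in DMF, and adding DMSO as a minority cosolvent then helps. This protected amino acid is fully dissolved, so stay with DMF and make the usual checks on zinc and moisture.

Stir fresh zinc in 2% aqueous HCl for four minutes. Wash quickly with water, ethanol, acetone and dry ether, then dry under vacuum at 100 °C for one hour. Repeat under argon in fresh, anhydrous, degassed DMF, and compare the same three peaks.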